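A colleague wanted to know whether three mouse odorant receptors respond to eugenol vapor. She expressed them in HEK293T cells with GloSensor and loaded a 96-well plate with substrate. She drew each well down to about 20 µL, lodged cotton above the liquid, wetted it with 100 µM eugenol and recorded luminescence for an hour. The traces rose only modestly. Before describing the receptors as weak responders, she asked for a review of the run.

Most people would first remove even more medium, so that eugenol arrives sooner and is diluted less. That reasoning assumes that cells and reporter work equally well at any depth. In practice, thinning the layer weakens the response, and 20 µL can cost about two thirds of the peak available at 50 µL. Drying, osmotic stress and loss of substrate are plausible causes, though none is established.

She should repeat the run with 50 µL in every well, matched carefully so that volume differences cannot pass for receptor differences. She should subtract unstimulated wells of the same volume at each time point and compare the peaks. Fold changes would flatter dim wells. Forskolin on the cotton of a few control wells will reveal any dripping, since it cannot travel as vapor.

The evidence for 50 µL is narrow, and more might be better. She can check by varying the volume in 10 µL steps, keeping the cotton clear, in at least three independent experiments. For now, the label of weak responder is premature.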